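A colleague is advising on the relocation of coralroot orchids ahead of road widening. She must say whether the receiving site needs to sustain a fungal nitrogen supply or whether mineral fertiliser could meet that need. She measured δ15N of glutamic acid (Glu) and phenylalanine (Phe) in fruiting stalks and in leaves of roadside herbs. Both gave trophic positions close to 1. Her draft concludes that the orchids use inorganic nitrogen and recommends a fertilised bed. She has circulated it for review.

The recommendation does not follow, because an orchid fed by fungi would give the same result. The formula, TP = (Glu − Phe + 8.4)/7.6 + 1, treats Phe as a fixed record of the source. In mycoheterotrophs, however, Phe may climb by roughly 10–20‰ from fungus to plant while Glu hardly responds. This erases the gap that the fungus created by raising Glu. The advice should rest on how far each amino acid is enriched in its own right.

I request these revisions.

1. Replace the roadside herbs with several autotrophs growing alongside the orchids in replicated plots of about 2 × 2 m. Otherwise, site differences could pass for enrichment.
2. Use emerging shoots free of fungus throughout. Woody fruiting stalks can run several per mil high.
3. Report ε, the orchid's δ15N minus its plot's autotroph mean, separately for Glu and Phe, together with the spread among references.
4. Report both orchid-minus-fungus differences. Seek pure partner tissue and confirm that its TP is near 2–3. Heavily colonised rhizome is only approximate. Autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰ can stand in, but are not independent evidence.
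5. Cross-check against bulk δ13C, δ15N and nitrogen concentration.

If both ε values are convincingly positive and Phe gains more than Glu over the fungus, the plan should treat fungal organic nitrogen supply as likely and protect it. For ectomycorrhizal partners, expect ε in the region of 15‰, although this is no pass mark and either amino acid may lead. Values around zero would lend no support, but could reflect dilution by inorganic uptake.

The report should acknowledge that the evidence behind these expectations is limited, that stalks and leaves are imperfectly comparable, and that only tracers prove transfer. Neither outcome measures dependence or carbon supply, so neither would justify moving the orchids without their fungi.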